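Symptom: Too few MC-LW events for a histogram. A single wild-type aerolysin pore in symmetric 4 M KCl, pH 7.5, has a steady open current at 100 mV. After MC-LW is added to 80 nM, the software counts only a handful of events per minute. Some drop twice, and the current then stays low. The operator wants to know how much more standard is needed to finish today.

Dilute to 25 nM or less and raise the voltage to 160 mV. Aerolysin catches MC-LW readily and releases it slowly, and an occupied pore cannot register fresh arrivals. Two-level drops that fail to clear point to excess analyte, so adding standard would make matters worse. Restart with an open pore and watch the raw current. Each blockade should have a single level and end at baseline. Treat 25 nM as a provisional ceiling, going lower if sticking persists. Once events are clean, fewer than one per second is enough if you record longer.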